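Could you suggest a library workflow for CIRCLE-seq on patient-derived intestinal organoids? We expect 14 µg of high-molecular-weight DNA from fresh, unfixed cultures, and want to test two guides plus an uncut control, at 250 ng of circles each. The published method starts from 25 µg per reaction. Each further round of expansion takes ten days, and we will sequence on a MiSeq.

Degraded DNA is the usual fear with patient material, but yours will be unfixed and intact. I would look instead at the borrowed starting amount. When a preparation discards almost everything put into it, its appetite may be set by one inefficient step, and anyone who copies the amount inherits that inefficiency.

The published method breaks DNA by sonication, then destroys every fragment lacking an adapter at either end. Sonicated ends may ligate poorly, although nobody has established this as the cause of the loss. Scaling that method gives 75 µg, which could commit you to weeks of unnecessary culture.

Low circle yield isn't an unavoidable cost of CIRCLE-seq: enzymatic fragmentation can return around 7%, against the nominal 1%. That rests on limited experience, so for organoids treat it as a prospect to test before expanding. Keep the DNA free of EDTA, which inhibits fragmentation enzymes. Find the digestion time that gives about 300 bp on small aliquots, then take 3.5–4 µg through to purified circles and measure the fraction recovered. Divide the 750 ng you need by that fraction. At 7% the answer is about 11 µg, and you should grow more only if your own answer exceeds your supply.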